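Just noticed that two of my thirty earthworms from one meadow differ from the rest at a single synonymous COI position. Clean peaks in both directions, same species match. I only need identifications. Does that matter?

No, it doesn't matter for your identifications. A single synonymous difference is ordinary variation within a species, and clean peaks in both directions suggest that you have simply found a second haplotype. Across a standard barcode of about 658 bases, it amounts to roughly 0.15 percent, whereas earthworm species usually differ by well over 10 percent.

Give all thirty the same name, keep the two sequences as they were read, and note the reference accession and percent identity with your records. There is no need to resequence.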